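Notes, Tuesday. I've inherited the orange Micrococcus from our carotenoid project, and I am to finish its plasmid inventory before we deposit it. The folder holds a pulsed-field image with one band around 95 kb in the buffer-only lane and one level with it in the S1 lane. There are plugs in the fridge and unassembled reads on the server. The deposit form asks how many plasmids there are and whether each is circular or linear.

My first impulse is to put "one, linear", but what would a second plasmid look like? If it were a circle near 95 kb, it could stay in the untreated well and run on top of the other after S1. I would have this very picture. Even proving the visible molecule linear wouldn't exclude that. For now I can claim only at least one, possibly linear.

I'll start by comparing equally loaded lanes. A heavier S1 band would be suggestive, though copy number and loading keep it from being decisive.

Then I'll assemble the reads and chase every contig that won't join the chromosome or a known plasmid, starting with those carrying replication genes. Deep coverage won't do that job for me. Anything that looks circular gets PCR outward from its ends, and I'll sequence the junction.

Most of my effort belongs in the Southern blot. I need one unique probe per replicon, tested for cross-hybridization, and I must transfer both lanes without trimming off the wells. A trapped circle will show in the untreated well and then in the S1 band. If a different replicon marks the band in both lanes, there are two plasmids at that position.

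Shape needs its own test, since some circles band without S1. Labs differ on how untreated circles behave, so I should check mine directly. I'll choose a single cutter for each plasmid, with its site far from any putative ends. A circle should yield one full-length piece and a linear plasmid two shorter pieces, of which my probe may see only one. An enzyme that cuts the chromosome but spares a trapped circle should leave that circle's signal in the well.

Finally, I'll account for every replicon on the gel. A short linear contig could still belong at 95 kb, perhaps having lost terminal repeats in assembly. Then I can fill in the form.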